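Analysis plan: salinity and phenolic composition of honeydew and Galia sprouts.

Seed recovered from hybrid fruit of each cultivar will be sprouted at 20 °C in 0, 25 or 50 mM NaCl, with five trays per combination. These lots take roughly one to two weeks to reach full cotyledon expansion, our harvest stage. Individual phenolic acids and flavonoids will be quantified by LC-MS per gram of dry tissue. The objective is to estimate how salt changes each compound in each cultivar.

Sprouts at the same visible stage need not have the same chemistry. Those ready a week apart can differ more than these salt treatments do, and can respond differently to salt. A combined tray sample would blur those responses and confuse them with delayed germination. Harvest cohort will therefore be an experimental factor, and cohorts will stay separate from picking onward.

1. We will first germinate about 200 seeds per lot to fix two harvest windows. Sowing will allow the smaller cohort to yield about 0.1 g of dry tissue per tray.
2. Provisional harvests are days 6 and 14, with one or two extra days under salt. The first will take only sprouts with fully expanded cotyledons. The second will use the same criterion, with overgrown sprouts counted and excluded. If readiness is continuous, daily picks will go into the predefined windows.
3. Each tray's cohorts will be counted, weighed, frozen and freeze-dried separately. We will sample the same organs throughout and record dry mass and shoot and root lengths, since late sprouts may be much shorter.
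4. Each compound and chemical class will be modeled as concentration ~ salt × cohort × cultivar + (1 | tray). The random effect recognizes that cohorts from one tray are not independent. Total phenolics will be secondary, because opposing differences can cancel in a sum.
5. The primary results will be salt contrasts within each cohort and cultivar, accompanied by cohort shares.
6. Whole-tray concentration will be derived as C = (1 − w)E + wL, with E and L the early and late concentrations and w the late share of dry mass. Recalculation with the control's w will show how much of any effect reflects changed proportions.

Support for this pattern is limited and its direction can vary by cultivar, so we will estimate it in each. Cohort combines germination speed, exposure time and possibly genotype, and we will not attribute its effect to any one of them.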